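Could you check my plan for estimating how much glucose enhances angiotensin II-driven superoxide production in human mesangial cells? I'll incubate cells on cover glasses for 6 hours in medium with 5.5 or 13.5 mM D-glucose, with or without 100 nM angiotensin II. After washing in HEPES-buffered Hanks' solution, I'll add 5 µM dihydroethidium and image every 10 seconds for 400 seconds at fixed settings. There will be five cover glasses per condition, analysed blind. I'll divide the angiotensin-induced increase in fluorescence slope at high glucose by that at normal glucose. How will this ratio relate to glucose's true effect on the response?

Your subtraction removes background oxidation at each glucose level, and your division cancels any shared scaling between superoxide and fluorescence. What matters is whether anything else differs between the two angiotensin responses.

Osmolarity does, but only by 8 mOsm/kg in roughly 290, or about 3%. Cells readily compensate for that, and they would need to be unusually sensitive for it to produce a substantial enhancement. A mannitol control would confirm this, but I would not expect it to change your answer.

The scaling could also differ, because dihydroethidium competes with superoxide dismutase and forms fluorescent ethidium through other reactions. To distort the ratio seriously, six hours of moderately raised glucose would have to alter scavenging, dye uptake or angiotensin-dependent nonspecific oxidation markedly. Modest shifts are more likely.

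Finally, washing removes both stimuli. Oxidase changes built up over six hours should largely outlast a prompt wash and 400 seconds of imaging, and you can check that the traces stay linear.

Your ratio should approximate glucose's true fold enhancement of the sustained angiotensin response, with no strong bias expected in either direction. A value of two would mean roughly a doubling, provided the normal-glucose increase is clearly above zero.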